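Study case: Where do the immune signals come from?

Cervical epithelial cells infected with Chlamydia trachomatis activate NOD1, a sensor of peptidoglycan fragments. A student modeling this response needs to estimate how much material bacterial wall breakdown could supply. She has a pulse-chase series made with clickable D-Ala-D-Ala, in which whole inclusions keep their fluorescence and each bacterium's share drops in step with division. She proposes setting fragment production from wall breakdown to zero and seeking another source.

The usual approach equates net label loss with breakdown, but this fails if bacteria keep incorporating probe after the wash.

Question 1. Why might zero be badly wrong?

Answer. Label changes as dL/dt = I − kL, with incorporation I and turnover constant k. A flat total means only that the two terms balance. An internal probe reservoir could sustain that balance while the wall is dismantled many times per generation. Growth correction cannot reveal this, and excess unlabeled dipeptide may suppress little of the incorporation.

Question 2. What experiment should she do first?

Answer. She should halt incorporation reversibly with 125 µM MP265, having shown that it prevents labeling when supplied with probe. β-Lactams and D-cycloserine will not serve, since both let probe enter the wall. After pulsing and washing, she runs MP265, vehicle and excess D-Ala-D-Ala chases side by side, fixing at 0, 5, 15, 30, 45 and 60 minutes and hourly thereafter.

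She also frees some wells from inhibition at one hour and fixes them 30 and 60 minutes later. Signal that comes back without fresh probe indicates stored or recycled label, especially if D-cycloserine strengthens its return. A bacterial counterstain and viability assay check for lysis and cell loss. Repeating with 75 µM A22, which is more toxic, checks for effects peculiar to one drug.

Question 3. What belongs in the model?

Answer. She fits background-subtracted, integrated fluorescence per blocked inclusion to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k, and k times the amount of wall undergoing turnover estimates the breakdown rate. For this organism, she should allow for half-lives of minutes rather than hours.

That estimate is provisional because arresting synthesis might change degradation. Fragments may also be recycled before reaching NOD1, so their release needs a separate measurement. A breakdown term near zero is justified only if label persists under a verified block.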